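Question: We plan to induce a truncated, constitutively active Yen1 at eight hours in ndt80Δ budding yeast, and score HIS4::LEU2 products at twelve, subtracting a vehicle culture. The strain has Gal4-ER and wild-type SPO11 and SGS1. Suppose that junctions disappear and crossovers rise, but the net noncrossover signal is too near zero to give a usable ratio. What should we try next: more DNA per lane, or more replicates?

Best answer: Look at what you're subtracting. Your control is still making one of the products, from material that your treatment may also use. Whenever two routes draw on one supply, opening the second can reduce traffic through the first. A real gain and a hidden loss then cancel, and greater precision just measures the cancellation better.

Cells held by ndt80Δ go on making double-strand breaks, many of which become noncrossovers. Your nuclease probably intercepts their young intermediates, so its own noncrossovers replace ones that would have appeared anyway. An unbiased enzyme can thus seem to make only crossovers.

Your next experiment should stop new breaks after the junctions have built up. Don't suppress the background by removing Sgs1 throughout meiosis, because normal crossover-designated junctions need it to form efficiently. Instead, put REC104-FRB into a strain with RPL13A-FKBP12, fpr1Δ and tor1-1, which lets rapamycin export an essential break-forming protein from the nucleus. When Zip1 staining shows 80–85% of cells fully synapsed, usually at seven hours, add 1 µg/mL rapamycin.

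Allow about an hour, confirming in a pilot that junctions, crossovers and noncrossovers plateau. If they don't, check depletion and wait longer. Then sample, add 4 µM β-estradiol, and take your ratio from the increases in that same culture through twelve hours.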